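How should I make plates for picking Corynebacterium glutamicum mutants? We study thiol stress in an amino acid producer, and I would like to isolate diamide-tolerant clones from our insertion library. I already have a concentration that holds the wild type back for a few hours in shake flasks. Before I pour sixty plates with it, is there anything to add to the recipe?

That concentration could leave all sixty bare. A flask population probably uses up diamide together, but agar keeps delivering more to each isolated cell.

First pour fresh plates at 0, 2.5, 5, 10, 15 and 20% of your flask dose, matching the screen's pretreatment, antibiotic and inoculum. Keep the level that gives distinct colonies without satellites. Space doses closely, because a twofold error can mean satellites or no growth. Centring on a tenth comes from limited Bacillus subtilis experience, so shift the series if your plates are all crowded or all empty.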